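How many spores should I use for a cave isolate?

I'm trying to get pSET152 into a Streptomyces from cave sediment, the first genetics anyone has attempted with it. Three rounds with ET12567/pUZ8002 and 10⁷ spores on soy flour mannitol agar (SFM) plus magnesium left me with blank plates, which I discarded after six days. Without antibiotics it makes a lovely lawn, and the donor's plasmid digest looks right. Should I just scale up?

Test a second agar before scaling up. A lawn shows that SFM supports growth, but matings on it can still fail completely, while casein starch agar may give plenty of exconjugants. Nobody knows why, and it isn't established for most isolates, so run the two side by side.

For a liter, use 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, adjusted to pH 7. Both media get 10 mM MgCl₂.

Borrow S17-1 as well. ET12567 helps against restriction of methylated DNA, but if your strain lacks that barrier, S17-1 can be an order of magnitude better. For each agar and donor, try 10⁷ and 10⁸ heat-shocked, pregerminated spores with 10⁷–10⁸ washed donor cells. Include plasmid-free donor controls, and overlay after 14–20 hours at 30 °C.

Finally, wait ten days or longer. Creamy, shiny latecomers without spores may be exactly what you want. Streak them under selection with no added magnesium or calcium, see whether normal growth returns, and verify the insertion by PCR.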